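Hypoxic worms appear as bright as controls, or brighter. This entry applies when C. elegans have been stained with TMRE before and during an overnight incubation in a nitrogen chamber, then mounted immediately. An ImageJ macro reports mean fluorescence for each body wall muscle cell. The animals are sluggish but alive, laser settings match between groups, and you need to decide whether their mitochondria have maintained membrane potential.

Remeasure with the bright puncta masked out. Hypoxia generates mitochondrial protein aggregates, in wild-type animals too, and their TMRE staining can offset dimming elsewhere in the cell.

1. Open unsaturated, in-focus slices and subtract a constant background from matched unstained worms.
2. Select all muscle mitochondria, including faint ones, ideally through a potential-independent marker.
3. Find compact, locally bright spots. Calibrate size, roundness and contrast on blindly annotated images, and keep one setting for both groups.
4. Pad the spots by about one optical resolution width and clear them from the selection.
5. Express each worm's residual median relative to same-day normoxic animals.
6. List spot counts per field and the cleared area fraction separately.

A drop that emerges only now suggests that puncta were hiding depolarization. This correction still needs validation on your images, so vary the settings and confirm that normoxic overlays are nearly untouched. An aggregate reporter helps distinguish aggregates from polarized fragments. FCCP should collapse the residual signal, and you should note whether it also affects the spots.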